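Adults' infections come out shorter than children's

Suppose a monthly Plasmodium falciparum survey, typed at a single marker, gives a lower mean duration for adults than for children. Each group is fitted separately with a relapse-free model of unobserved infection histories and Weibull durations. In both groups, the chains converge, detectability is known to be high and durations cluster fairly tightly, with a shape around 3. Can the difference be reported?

Nothing here needs repair. Artificially brief durations occur in simulated single-locus vivax cohorts fitted with constant relapse rate and detectability. They also occur in relapse-free falciparum fits when many infections escape detection or their lengths differ greatly. Here the parasite does not relapse, and both age groups combine good detection with a narrow spread of durations. Under those conditions, the model gets simulated durations right. Report each group's mean and the difference between them, with credible intervals, in the normal way.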